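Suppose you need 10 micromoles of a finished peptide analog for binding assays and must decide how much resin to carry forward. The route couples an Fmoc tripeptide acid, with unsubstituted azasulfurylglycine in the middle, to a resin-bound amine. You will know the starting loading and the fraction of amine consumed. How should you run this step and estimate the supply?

Every acylation consumes one amine, whatever attaches. Therefore, maximum supply = resin mass × loading × fraction acylated × intact fraction of acylated chains. Amine consumption cannot give that last factor, so estimate it by LC-MS of a cleaved sample.

It may be small, because such fragments can deliver mainly their N-terminal residue, although evidence covers only alanine and D-phenylalanine neighbors on lysine-loaded Rink resin. Protecting the sulfonyl-bound hydrazide nitrogen gives intact coupling. Put Fmoc there before activation, with Alloc on the N-terminus, then couple and size the batch from the intact fraction, allowing for later losses.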